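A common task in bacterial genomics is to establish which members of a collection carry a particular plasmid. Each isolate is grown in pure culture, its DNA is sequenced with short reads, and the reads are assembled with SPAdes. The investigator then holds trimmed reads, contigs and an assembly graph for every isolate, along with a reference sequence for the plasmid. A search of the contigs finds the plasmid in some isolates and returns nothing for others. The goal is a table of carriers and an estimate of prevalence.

Before entering any isolate as negative, return to its reads. SPAdes can drop an entire plasmid even when the reads are sufficient to rebuild it. An empty search of the final graph does not confirm absence, because graph and contigs come from the same simplification process. Good depth and recovery in other isolates offer no guarantee either. Loss may affect a few percent of plasmids, but the evidence is narrow, and your plasmid could fare very differently.

Take every apparent negative through these steps.

1. Map the trimmed reads to a reference containing both the plasmid and that isolate's assembly, so that shared sequences are recognized as ambiguous.
2. Calculate breadth as covered plasmid bases divided by plasmid length. Calculate relative depth as median plasmid depth divided by median chromosomal depth. This procedure has no validated cutoffs, so set them with confirmed carriers and negative controls.
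3. Score nearly complete coverage at carrier-like depth as presence. Coverage of mobile elements alone is insufficient, and very low relative depth may indicate contamination or carriage by few cells.
4. Reassemble with plasmidSPAdes and repeat the search, especially if mapping is positive or the reference is distant. Other assemblers or k-mer settings may help. A failure here proves little, since plasmidSPAdes misses plasmids whose coverage resembles the chromosome's.
5. Settle ambiguous cases by PCR on the extract that was sequenced.

Match the report to the evidence. If adequately deep reads show no plasmid-specific coverage, write "not detected in the reads", which still allows for loss during culture, extraction or library preparation. If only contigs and graphs were searched, write "not detected in the assembly" and present prevalence as a minimum.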